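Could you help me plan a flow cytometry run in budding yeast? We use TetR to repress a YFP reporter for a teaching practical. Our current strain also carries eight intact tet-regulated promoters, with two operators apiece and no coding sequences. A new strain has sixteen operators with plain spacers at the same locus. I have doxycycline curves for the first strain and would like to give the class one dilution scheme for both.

These curves arise as doxycycline inactivates the TetR left available after the extra sites take their share. That share depends on context as well as count. Bare, spaced operators tend to sequester more than operators within promoters, even geneless ones, so expect the new strain to leak more, induce by a smaller factor and respond to less doxycycline.

Evidence in yeast is limited. Before class, titrate both strains together, adding untreated cells and several lower doses. Compare baselines, midpoints and fold induction, then choose dilutions that span both transitions.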